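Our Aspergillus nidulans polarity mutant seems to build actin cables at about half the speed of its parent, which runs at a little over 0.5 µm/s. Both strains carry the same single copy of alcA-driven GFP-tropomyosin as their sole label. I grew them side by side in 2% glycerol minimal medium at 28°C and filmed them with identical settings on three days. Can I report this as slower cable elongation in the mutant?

Yes. Glycerol causes artificial slowing when alcA drives Lifeact, which stabilizes cables even at that expression level. Those strains need 2% threonine plus 0.01% glucose to bring expression down.

Your only label is GFP-tropomyosin, for which glycerol gives roughly native expression, and your parent's rate is as expected. Keep your medium, since the mixture would leave this marker without clear cables. Calculate length gained divided by elapsed time for cables that stay in focus, compare the strains across your independent cultures, and report the difference with its uncertainty.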